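Does pushing a system towards "off" guarantee that it gets there? In engineered E. coli, T7 promoters go on making product even when adding repressor has no further effect. The leak rises with promoter strength and polymerase level, possibly because polymerase gets in after DNA replication. More generally, an incomplete block shows most when plenty of activity presses against it.

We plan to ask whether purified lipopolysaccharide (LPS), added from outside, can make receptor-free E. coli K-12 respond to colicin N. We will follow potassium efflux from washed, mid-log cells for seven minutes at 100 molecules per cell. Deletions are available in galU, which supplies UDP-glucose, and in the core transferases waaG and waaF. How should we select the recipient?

A rescue experiment needs an empty starting point, and hindering production may not provide one, since a small fraction of a large output can be ample.

| Role | Promoter | Recipient |
|---|---|---|
| Incomplete block | Repressor | Lost precursor supplier |
| Magnifier | Strong transcription | A million LPS molecules per cell |
| Remainder | Continued expression | Probably some intact receptor |

The comparison suggests where to look, but the size is particular to this system: ΔgalU responds almost like wild type. It would leave little room to see rescue, and you might wrongly dismiss the added LPS as ineffective.

A promoter's leak can be modelled, whereas this background must be removed. Losing the supplier does not reproduce losing the transferase, so use ΔwaaF, or ΔwaaG for short runs. Neither gives efflux. Ignore growth rankings, which group ΔwaaG with ΔgalU. Before adding any LPS, confirm in three independent efflux runs that the recipient behaves identically with and without colicin.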